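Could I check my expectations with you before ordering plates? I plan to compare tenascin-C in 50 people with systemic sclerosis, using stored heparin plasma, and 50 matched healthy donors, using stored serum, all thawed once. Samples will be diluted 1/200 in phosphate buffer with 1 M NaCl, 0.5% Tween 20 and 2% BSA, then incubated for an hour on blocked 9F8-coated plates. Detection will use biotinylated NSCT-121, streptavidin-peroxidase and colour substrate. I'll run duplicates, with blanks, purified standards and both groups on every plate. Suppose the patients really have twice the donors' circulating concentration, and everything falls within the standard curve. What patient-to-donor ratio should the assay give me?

The thing to examine is that tube type tracks diagnosis exactly, so any difference in recovery between plasma and serum goes straight into your ratio.

Heparin is the obvious suspect, because tenascin-C binds it and bound heparin could mask an epitope. However, a typical tube contains roughly 15 IU/mL, which falls below 0.1 IU/mL at your dilution. The binding is also largely electrostatic, so 1 M NaCl should disrupt it, and the plate is washed before detection. The same dilution, salt and detergent should suppress most other matrix effects, so I would expect little interference.

Dilution cannot restore protein already lost to the donors' clots or to separator gel, if any was used. A 10% loss from serum would turn a true ratio of 2 into about 2.2, and you would need to lose a third to reach 3. Tenascin-C does interact with matrix proteins, but its fibrinogen-like domain does not make it polymerise like fibrinogen, and it is readily measured in serum. Gel adsorption mainly affects small hydrophobic molecules. Modest losses are possible, but losses large enough to change your interpretation seem unlikely.

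You should expect a patient-to-donor ratio of about 2, using concentrations interpolated from the standard curve. I would order the plates. Paired serum and heparin plasma from a few volunteers would let you document agreement between the tubes, since the main comparison cannot show that itself.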